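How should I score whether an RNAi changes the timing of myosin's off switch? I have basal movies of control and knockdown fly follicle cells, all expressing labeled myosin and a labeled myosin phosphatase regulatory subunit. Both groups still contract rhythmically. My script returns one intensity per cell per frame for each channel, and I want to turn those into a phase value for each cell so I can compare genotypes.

Go back to the images before calculating phases. The phosphatase concentrates where myosin builds up by relocating within the basal surface, leaving the cell's average almost unchanged. Your script adds the gain to the matching loss, so its phases could be mostly noise in both genotypes. Cutting off the cell edges will not reliably rescue them.

Instead, register cells by centroid and locate the brightest medial spot in the time-averaged myosin image. Anchor a small box there, inside the spot's half-maximum boundary. Extract both channels, correct bleaching, and normalize to each trace's mean. Process your whole-cell values alongside them, since a pulsing box in a steady cell is the sign of redistribution.

From the box, find the lag that maximizes corr[myosin(t), phosphatase(t + lag)]. Divide it by the period, taken from the first nonzero autocorrelation peak, and multiply by 360°. Positive values mean phosphatase trails.

Box size has no proven optimum. Test a few sizes, pick the smallest with a stable lag, and use one sizing rule for both genotypes. If the knockdown makes pulses travel, the box must follow them.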